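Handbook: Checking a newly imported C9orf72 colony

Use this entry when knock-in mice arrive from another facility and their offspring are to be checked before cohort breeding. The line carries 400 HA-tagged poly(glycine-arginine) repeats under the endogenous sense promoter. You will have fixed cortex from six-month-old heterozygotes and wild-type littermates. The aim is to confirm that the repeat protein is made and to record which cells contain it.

Ordinary anti-HA immunofluorescence is the right test. Staining can miss expressed protein in the poly(proline-arginine) version of this knock-in, which calls for an immunoassay on denatured lysate. This colony makes poly(glycine-arginine), or polyGR, which stains clearly through its tag.

1. Process knock-in and wild-type sections together, so that differences in handling do not pass for expression.
2. Apply anti-HA clone 3F10 at 1:100, followed by a fluorescent anti-rat secondary. The tag reports polyGR reliably in this design.
3. Add a neuronal marker and a nuclear counterstain, because you need to identify both the cell type and the compartment.
4. Include a section without primary antibody to reveal autofluorescence and secondary binding.
5. Image both genotypes at identical settings, so that wild type defines background. Expect signal in neuronal cytoplasm.
6. If a run is blank, check the genotype and reagents and repeat it, since this line should stain.

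When specific signal exceeds wild type, record expression and its location and release the colony for breeding.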